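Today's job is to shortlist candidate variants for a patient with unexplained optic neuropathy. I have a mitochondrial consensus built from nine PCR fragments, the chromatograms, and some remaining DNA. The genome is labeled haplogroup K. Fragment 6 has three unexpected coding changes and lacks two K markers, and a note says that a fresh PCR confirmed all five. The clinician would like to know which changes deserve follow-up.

Before ranking anything, I need to know that all nine fragments are this patient's. Five oddities in one PCR product, including lost markers, look like a second maternal lineage, and mtDNA does not recombine.

The note is tempting, but it vouches for fragment 6 alone. That might be the only part of the patient's genome I have. If so, I would be shortlisting harmless lineage markers while a causal variant elsewhere went unread. A wrong majority is the less common outcome, and I have no good figure for its frequency, so I will test it directly.

I will identify which haplogroup explains the five changes and compare it with samples processed alongside this one. Then I will request new PCRs from the patient's original extract, covering fragment 6 through both overlaps and at least one K fragment with distinguishing sites. I will place each on the tree separately.

If the K fragment switches lineage, everything needs resequencing. If two lineages persist, contamination and nuclear copies come next. If both reproduce and prove compatible with one lineage, I can start the shortlist.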